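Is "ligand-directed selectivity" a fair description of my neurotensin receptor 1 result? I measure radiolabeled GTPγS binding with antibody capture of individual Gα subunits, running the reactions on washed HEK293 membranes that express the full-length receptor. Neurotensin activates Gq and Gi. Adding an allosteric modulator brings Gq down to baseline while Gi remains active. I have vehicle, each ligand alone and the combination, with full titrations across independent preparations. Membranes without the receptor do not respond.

Yes, that description fits your data.

The time to hesitate over a vanished G protein response is when the receptor was assayed as purified protein in detergent. Micelles can sometimes remove one coupling under one ligand condition, and the comparison then needs repeating in lipid. Your reactions took place in cell membranes, so the receptor was already in a bilayer when it activated the G proteins. Any detergent used afterward for antibody capture comes too late to matter. You have no reason to add a reconstitution experiment.

Go ahead with the ordinary analysis. For each G protein, compare treatments with vehicle by Dunnett's test, using independent preparations as replicates. Also compare neurotensin directly with neurotensin plus modulator, since that difference is your claim. Fit the titrations, and report maximal responses and, where measurable, potencies with confidence intervals.

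You can then write that the modulator selectively suppresses neurotensin-driven Gq activation while preserving Gi activation in HEK293 membranes. Name that system in the conclusion, as you would for any pharmacological result.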